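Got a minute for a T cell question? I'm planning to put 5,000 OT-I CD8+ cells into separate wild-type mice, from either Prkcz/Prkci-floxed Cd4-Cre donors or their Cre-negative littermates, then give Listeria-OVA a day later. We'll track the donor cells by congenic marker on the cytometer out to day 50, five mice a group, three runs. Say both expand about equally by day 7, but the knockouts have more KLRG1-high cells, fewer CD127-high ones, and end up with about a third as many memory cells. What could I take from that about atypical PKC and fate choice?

Your congenic gate counts surviving donor cells in the tissue sampled, while KLRG1 and CD127 report their differentiation state. If atypical PKC were irrelevant, you would expect littermate donors to give similar subsets and similar memory numbers. Poor engraftment or a general proliferation defect should reduce the day 7 response, and rejection during contraction would not readily explain the earlier shift toward KLRG1-high cells.

The alternative I would consider is that Cd4-Cre deletes in the thymus, so the donor cells might differ before infection. To explain your result, that would need to be a substantial change in the starting population that biased differentiation while leaving expansion intact. Deletion around the double-positive stage spares early development, and the fixed OT-I receptor limits repertoire differences. Equal expansion is reassuring too, although not proof. I think this is the less likely explanation, and CD44 and CD62L staining of the input, with transfer of naive cells, covers its most plausible form.

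I would take the result as good evidence that atypical PKC acts within the CD8 T cell lineage to favor memory precursors over terminal effectors, while being largely dispensable for expansion. With equal day 7 totals, the changed percentages reflect changed subset numbers, and the threefold memory deficit supports their biological relevance. The experiment does not establish that asymmetric division is the mechanism, separate the two isoforms, or exclude an additional role in later survival. Comparing the day 7 precursor deficit with the day 50 deficit will suggest how much was already set early.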